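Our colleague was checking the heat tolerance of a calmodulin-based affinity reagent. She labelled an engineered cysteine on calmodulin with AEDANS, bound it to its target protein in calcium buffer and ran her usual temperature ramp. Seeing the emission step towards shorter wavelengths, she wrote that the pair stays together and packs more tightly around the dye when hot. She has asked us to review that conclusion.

The scan does not establish that the partners stay together. A released subunit provides its own surroundings for the dye. On myosin's essential light chain, AEDANS can be bluer free than bound, so separation can resemble burial.

Whether calmodulin behaves likewise needs measuring. She should record labelled calmodulin with and without its target, unheated and in the same calcium buffer. If removing the target reproduces the direction and approximate size of the heating shift, release is the likely explanation. If the spectra coincide, something beyond release is needed.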